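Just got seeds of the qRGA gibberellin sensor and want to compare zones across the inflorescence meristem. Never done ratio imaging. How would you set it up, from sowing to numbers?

I'd image dissected living apices and calculate VENUS/TagBFP for each epidermal nucleus. Gibberellin triggers degradation of the VENUS fusion while TagBFP stays as the reference, so a low ratio generally means high GA signaling.

- Request a matching nondegradable or degron-free control line now, and check that it's expressed in the meristem. pRPS5a-driven VENUS-2A-TagBFP reads lower at the center even without a degron, so the sensor alone can overestimate stem-cell signaling. Other promoters need their own baseline.
- Stratify the seeds for two or three days and check some seedlings for fluorescence. Grow plants at 20 to 22 °C in long days, with wild type for autofluorescence. Three or four weeks of short days first gives larger meristems, at the cost of time.
- When stems are a few centimeters tall, cut off the tips, remove buds covering the meristem and stand them in apex culture medium. Allow a few hours of recovery, keeping the timing consistent. Aim for ten good apices per condition, and practice on spares.
- Use a confocal with a 40x water dipping objective. Scan sequentially, with VENUS at 514 nm (collecting about 520 to 560) and TagBFP at 405 nm (about 430 to 480). Start with 12 or 16 bits, a 1 Airy unit pinhole and 0.5 to 1 µm steps. Avoid saturation, then keep all settings fixed for both lines.
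- Segment nuclei in 3D on the blue channel, using Fiji or Cellpose. Subtract each channel's background and divide mean yellow by mean blue. Stick to the L1, because blue fades faster with depth and inflates deeper ratios.
- Define the center, periphery, primordia and regions between primordia from morphology before viewing ratios. Take a median per zone per apex and compare zones within apices, treating each plant as one replicate.
- A central dip can be partly real, so claim higher signaling there only if the sensor's center/periphery ratio is clearly below the control's. Without a control, report the dip and leave its meaning open. Zones where the control is flat, such as between primordia, need no correction.

In your first session, also treat a few apices with 100 µM GA3 or mock and reimage after about four hours and the next morning. The ratio should fall with GA in the sensor but not the control. If yellow is barely detectable to begin with, paclobutrazol pretreatment should raise it. Repeat the zone comparison on two more sowings.

If the zones are hard to delineate, add a propidium iodide wall stain, taking a separate stack afterward so it can't contaminate VENUS.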